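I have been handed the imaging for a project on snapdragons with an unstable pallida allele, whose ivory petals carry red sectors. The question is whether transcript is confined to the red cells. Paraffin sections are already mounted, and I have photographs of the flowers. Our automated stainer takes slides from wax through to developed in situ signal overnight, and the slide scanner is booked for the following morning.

I need the scanner before the run as well. Snapdragon anthocyanin can last through embedding, so the sectors may still be visible, and the stainer's dewaxing and washes would erase them. I could hardly relocate such small sectors in shrunken slices from flower photographs.

I will check one waxed slide in brightfield, since retention is not guaranteed. If red shows, I will scan them all at fixed settings and inspect the files before loading the stainer. Afterwards I will rescan, register each pair by veins, and compare colour with transcript within each section.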